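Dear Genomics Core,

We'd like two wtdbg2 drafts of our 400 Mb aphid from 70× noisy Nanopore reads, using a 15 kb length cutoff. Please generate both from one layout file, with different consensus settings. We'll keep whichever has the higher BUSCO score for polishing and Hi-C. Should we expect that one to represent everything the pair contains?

Thanks for the request. Choosing between outputs by their totals can lose information when each has succeeded in different places. In wtdbg2, that can happen with ordinary and homopolymer-compressed k-mers, probably because they detect different overlaps. For such runs we compare BUSCO genes individually, since merging may improve on both in completeness and contiguity.

That requires two separate overlap searches, however, and your drafts will descend from one. The layout already fixes which reads form each contig and where it ends. Expect the same regions and nearly the same N50, with any BUSCO differences reflecting base-level errors, which polishing addresses. We'll send the higher scorer, and you can proceed as planned.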